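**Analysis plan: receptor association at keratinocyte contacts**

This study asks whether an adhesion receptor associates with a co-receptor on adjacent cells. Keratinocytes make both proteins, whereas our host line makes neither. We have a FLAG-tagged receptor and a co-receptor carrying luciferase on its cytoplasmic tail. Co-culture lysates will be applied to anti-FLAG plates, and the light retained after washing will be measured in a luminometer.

The standard comparison pairs receptor-only cells with luciferase-co-receptor cells, but it misses any complex that requires co-receptor in the receptor's own membrane. Such wells would read at background however often we repeated them.

**Conditions.** We will therefore also pair cells expressing receptor plus untagged co-receptor with the luciferase cells. The luciferase construct will never be transfected into receptor cells, so light will identify the neighbour's copy. Receptor and luciferase expression will be matched between pairings.

**Controls.** We will repeat the added pairing without receptor, with empty-vector neighbours, and with the populations grown and lysed apart before pooling.

**Outcome.** We will divide retained luminescence by captured receptor, measured by immunoassay in parallel wells. A positive ratio must exceed the empty-vector and pooled controls, with receptor-free wells at background.

**Interpretation.** Signal confined to the added pairing will support an intercellular complex needing co-receptor in the receptor cell. Signal in both will mean that added co-receptor is unnecessary. If neither responds, we will report association as undetected under these conditions. No outcome will establish direct binding.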